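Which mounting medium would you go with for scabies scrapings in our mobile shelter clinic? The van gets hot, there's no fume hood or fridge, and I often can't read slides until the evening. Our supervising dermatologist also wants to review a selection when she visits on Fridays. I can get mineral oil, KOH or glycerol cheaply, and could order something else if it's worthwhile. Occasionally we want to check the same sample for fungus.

I'd use mineral oil. It won't dry out in a hot van, needs no hood or fridge, and preserves mites, eggs and faecal pellets for evening reading. KOH dries, crystallises and destroys the pellets, while glycerol takes up moisture and picks up scrapings less well.

Put a drop of oil on the blade or skin, scrape several fresh lesions, and spread the material thinly in one or two drops under a coverslip. Store the slides flat in a closed tray inside an insulated box, out of the sun. Scan at 4× and confirm at 10× with the condenser diaphragm partly closed. Mites may have stopped moving by evening, but they still count. So do recognisable mite pieces and hatched eggshells, which may be all you find, so record them too and save doubtful ones for the dermatologist.

For Friday, use just enough oil to fill the coverslip, wipe the surrounding glass clean and seal the edges with clear nail varnish, outdoors or with the doors open. Varnish won't stick to oily glass. These slides should last the week if kept flat and taken indoors overnight. Photograph positives through the eyepiece when you first read them and circle the spot on the underside, since things drift in oil.

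For fungus, split the sample at collection, because oil interferes with KOH. Scrape some dry scale into a folded paper packet before oiling the site. That evening, mount it in 10 to 20% KOH, leave it for 15 to 30 minutes and look for hyphae at 10× and 40×. Keep some dry for culture. KOH is also better for thick crusts that hide mites, and is the one to choose if a single slide must answer both questions, provided you read it soon after clearing. It is caustic, so wear gloves and eye protection.

You needn't order anything else unless the dermatologist wants a permanent teaching set. Hoyer's medium is good for that, but contains toxic chloral hydrate, so save those specimens in 70% ethanol and have a laboratory mount them.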